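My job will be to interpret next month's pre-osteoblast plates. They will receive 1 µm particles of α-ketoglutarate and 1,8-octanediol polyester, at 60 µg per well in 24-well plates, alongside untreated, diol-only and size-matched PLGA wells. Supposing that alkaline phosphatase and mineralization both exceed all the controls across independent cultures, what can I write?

These particles deliver their backbone alcohol as well as the metabolite, and a breakdown product that cells tolerate badly can overturn a material's intended action. That probably helps explain why the 1,10-decanediol version suppresses differentiation and worsens inflammation in stimulated macrophages. Choosing a diol just for slow hydrolysis can backfire.

Ours, though, is octanediol, which these cells tolerate well. This cell type, size and dose are just where its polyester promotes differentiation, and the planned controls cover the free diol and the addition of particles. The ordinary reading holds, with no reformulation or further wells. I would write that the particles promote osteogenic differentiation in cultured pre-osteoblasts.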